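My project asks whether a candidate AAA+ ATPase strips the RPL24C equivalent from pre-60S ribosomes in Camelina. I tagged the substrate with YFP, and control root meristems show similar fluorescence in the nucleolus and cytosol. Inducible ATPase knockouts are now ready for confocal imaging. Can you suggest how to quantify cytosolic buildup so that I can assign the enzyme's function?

Your control cytosol already rivals the nucleolus. Arabidopsis RPL24C-YFP looks the same, and its cytosolic signal drops when release fails, because total fluorescence need not follow the particle-bound share. Tag your NOG1-1 ortholog with N-terminal YFP instead, since its departure should depend on the same step. This is an extrapolation to Camelina, so first check that it is nearly absent from control cytosol. Then score increased mean cytosolic intensity after knockout, using matched settings and subtracting background. Before assigning function, confirm substrate retention by mass spectrometry of cytosolic 60S fractions.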